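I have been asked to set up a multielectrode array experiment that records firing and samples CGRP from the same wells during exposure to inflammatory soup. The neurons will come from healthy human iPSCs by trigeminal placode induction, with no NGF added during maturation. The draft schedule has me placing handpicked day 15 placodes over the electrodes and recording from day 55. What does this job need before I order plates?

It needs neurons that still make CGRP at day 55, and the draft would cost me those. Placodes picked away from the surrounding flat cells soon lose most of their CGRP. I could end up with tidy recordings from non-peptidergic neurons and little to measure in the medium. The flat cells might direct the neurons' fate or merely support them, but I can keep them without settling that.

On day 15 I will therefore lift everything with Accutase and seed the mixture on Matrigel at 200,000 cells/cm². The day, enzyme and density are workable choices rather than proven optima. Leaving the dish unpassaged would also preserve CGRP, but it would overgrow, and I need the cells on the array anyway.

I will feed with medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin until at least day 55. I will leave out antimitotics. Rat astrocytes are a tempting addition on arrays, but they cannot replace the flat cells here, since they restore CGRP expression and basal release without restoring the response to soup.

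For the assay, I will collect medium for ELISA after 24 hours of soup or vehicle. Separate wells will get four hours of 80 mM KCl as a positive control. Forskolin stimulates release itself, so every condition gets the same amount.

Flat cells may cover some electrodes, so I should check recording quality in a pilot. In case we later want cleaner wells, I will split that pilot into whole and picked arms with the same dissociation, density, matrix and medium. I will stain sister wells for CGRP and TUJ1 after one to two weeks and compare evoked release per neuron at day 55. If both arms fail, I will check the induction and the assay. Unless the picked arm keeps both CGRP and evoked release, the arrays get the whole culture.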